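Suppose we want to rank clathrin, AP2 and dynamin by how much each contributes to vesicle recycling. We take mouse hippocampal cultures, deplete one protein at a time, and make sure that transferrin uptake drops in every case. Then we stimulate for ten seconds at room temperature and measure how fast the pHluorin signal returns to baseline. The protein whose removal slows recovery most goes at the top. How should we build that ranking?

Start with how much protein is left. Losing three quarters of somatic clathrin nearly abolishes transferrin uptake yet leaves retrieval close to normal, whereas losing nine tenths cripples both. Your transferrin control passes either way, so clathrin could land last merely because you stopped early. Not every lab gets this result, so test it yourself. Measure each protein's depletion, take clathrin down by about 90%, plot both processes against what remains, and reverse any block with wild-type protein. Rank only rescued effects at stated depths, and where nothing changes, report just the loss tolerated.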